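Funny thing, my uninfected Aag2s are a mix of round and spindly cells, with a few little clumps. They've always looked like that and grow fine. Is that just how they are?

Yes, that's just how they are. Aag2 was derived from Aedes aegypti embryos and isn't clonal, so a mix of round and spindly cells with a few small clumps is normal. The proportions shift with density, time since splitting and serum batch. If yours have always looked like that and grow well, there's nothing to fix.

If the clumps get in the way of counting or imaging, pipette gently up and down before seeding and split before the cells pile up. It's also handy to photograph a healthy flask at low and high density for comparison. I'd only investigate a clear change, such as slower growth, widespread granularity or lots of floating debris, in which case test for mycoplasma and thaw an earlier vial.

For infection work, bear in mind that many Aag2 stocks persistently carry cell fusing agent virus and Phasi Charoen-like virus while looking perfectly healthy. Your cells' appearance says nothing either way, so check once by RT-PCR if it could affect your experiments.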